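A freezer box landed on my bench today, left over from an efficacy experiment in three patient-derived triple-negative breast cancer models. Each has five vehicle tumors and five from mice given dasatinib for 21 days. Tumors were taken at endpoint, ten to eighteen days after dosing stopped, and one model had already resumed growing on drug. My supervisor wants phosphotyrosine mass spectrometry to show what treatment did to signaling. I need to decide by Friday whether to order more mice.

My first thought was that a drug with a half-life of hours would leave nothing to see. But that reasoning comes from single doses and plasma. After weeks of dasatinib, tumors can keep reduced phosphorylation of its targets for one to three weeks. I should expect a decrease and analyze this box before ordering anything.

First I'll confirm that the tumors were frozen immediately, because ischemia changes phosphotyrosine, and list each one's size and days off drug. Five per arm is enough to start.

I'll digest, label with isobaric tags, and enrich with phosphotyrosine antibodies and then metal affinity. Loading corrections will come from channel medians in the immunoprecipitation supernatant. If I centered on the phosphopeptides, I could remove the very drop I'm after.

The models will have different baselines, so each site gets log2(treated intensity / mean vehicle intensity) within its own model. Then I'll test across models, apply Benjamini–Hochberg correction, and check that all three agree in direction.

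I'm looking for Src family kinases falling together with tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin, backed by kinase enrichment on the decreased phosphoproteins. DDR1 and ephrin receptors should fall too. Tumors given an unrelated drug, if I can borrow some, should look different. I also need to check tumor size, protein abundance and immune content as explanations.

The model that regrew may be suppressed as well, so suppression won't prove dependence. To explore that, I'll run enrichment on sites more than 1.5-fold above the cohort mean in each model's vehicle tumors. RNA sequencing is no shortcut, as it can miss a shared response entirely.

The evidence for persistence is narrow, so I'll estimate its size from our data. Separating retained drug from lasting tissue change would take tumor drug measurements and timed harvests.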